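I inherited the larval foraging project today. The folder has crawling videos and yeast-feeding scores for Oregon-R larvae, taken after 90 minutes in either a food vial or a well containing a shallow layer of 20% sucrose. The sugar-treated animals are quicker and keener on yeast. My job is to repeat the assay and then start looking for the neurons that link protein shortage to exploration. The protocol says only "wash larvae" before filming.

The usual move would be to take the yeast scores as proof of protein hunger and give the speed the same explanation, but that assumes the wells changed only one thing. At nearly 0.6 M, the sugar also draws out water, enough to make larvae drink around twice their normal amount. I could end up mapping thirst neurons under the wrong name.

So before ordering any fly lines, I need to give back water alone. I'll film three groups together: fed, continuously on sucrose, and sucrose followed by 15 minutes on water. I expect the last group to slow to about the fed pace while still lacking protein. If it does, I'll treat the speed as mainly a matter of water balance, without ruling out some nutritional contribution.

That vague washing step worries me, because a soak could perform the rescue by accident. I'll make it a few timed seconds for everyone.

I can't carry the crawling verdict over to feeding, either. I'll score yeast intake and drinking after the same treatments, and check that complete food with 20% sucrose leaves yeast appetite normal.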